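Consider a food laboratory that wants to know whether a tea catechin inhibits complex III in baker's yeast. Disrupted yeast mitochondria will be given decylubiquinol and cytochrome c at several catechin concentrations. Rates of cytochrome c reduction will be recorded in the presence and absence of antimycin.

Most people would subtract the antimycin rate and plot what remains. That hides which measurement changed. In disrupted mouse brain mitochondria, 50 μM resveratrol lowers the remainder, apparently by raising the background without lowering the total. Whether catechins do this in yeast is not established, but they are redox-active and looking costs little.

Plot the total and antimycin-insensitive rates beside their difference, at every concentration and in the same absolute units. Read a falling total over a constant background as support for inhibition. If the background rises while the difference contracts, obtain independent evidence before calling the catechin an inhibitor.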